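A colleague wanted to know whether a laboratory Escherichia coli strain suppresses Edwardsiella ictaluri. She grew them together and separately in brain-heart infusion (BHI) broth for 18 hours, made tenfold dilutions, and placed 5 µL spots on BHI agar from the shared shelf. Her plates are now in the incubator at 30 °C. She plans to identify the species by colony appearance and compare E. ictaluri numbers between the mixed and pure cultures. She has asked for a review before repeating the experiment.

Most people would reach for BHI agar first, since the broth supports this organism so well. However, E. ictaluri can produce patches on it with no countable colonies. The probable cause is peroxide formed during autoclaving or light exposure, which crowded cells clear together but single cells cannot withstand. E. coli makes catalase and could protect its neighbours, so her controls might be undercounted more than her mixtures, masking suppression.

The essential change is to use catalase agar for every count. I recommend repeating the work as follows.

1. Autoclave the BHI agar and let it reach 45–50 °C, as hotter agar would inactivate the enzyme.
2. Add freshly dissolved, filter-sterilized bovine liver catalase to 100 U/mL. Divide 100,000 by the powder's activity in U/mg to obtain milligrams per litre. At 2,000 U/mg, that is 50 mg.
3. Swirl gently, pour at once, and refrigerate the plates in darkness.
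4. Spot one pure E. ictaluri series on plain and supplemented agar, looking for roughly tenfold decreases. If patches give way abruptly to nothing despite catalase, confirm that the enzyme bubbles in hydrogen peroxide and pour again.
5. Plate each species alone. E. ictaluri should be recognizable by its yellowish colonies. If it is indistinguishable or overgrown, combine a selective agent with catalase and measure recovery against nonselective catalase agar. Two media without the enzyme could agree because both fail.
6. Spot three or more cultures per condition on a single batch.
7. Incubate at 30 °C, inspect after a night and at 48 hours, and use a time when counts have settled.
8. Count separate colonies only. Multiply the mean per spot by the dilution factor and divide by 0.005 mL to obtain CFU/mL.

This advice comes from a practical observation in one strain, and neither the mechanism nor other doses have been tested. If step 4 gives equal, well-separated counts on both agars, she can leave the enzyme out.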